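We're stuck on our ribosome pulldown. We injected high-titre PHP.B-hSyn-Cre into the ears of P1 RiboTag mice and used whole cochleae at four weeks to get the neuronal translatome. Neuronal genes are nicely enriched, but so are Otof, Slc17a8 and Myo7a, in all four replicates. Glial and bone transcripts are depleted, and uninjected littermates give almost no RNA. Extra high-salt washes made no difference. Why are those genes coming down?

Most likely, Cre has recombined the RiboTag allele in hair cells, so you are pulling down their ribosomes too. PHP.B transduces neonatal hair cells very efficiently, and hSyn cannot be relied on to keep expression out of inner hair cells, particularly at high dose. A trace of Cre, even briefly, is enough to switch on the tag permanently, after which it is expressed from the endogenous Rpl22 promoter. That fits the depleted glial and bone transcripts, clean uninjected controls and lack of effect from washing.

Less likely is that hair cell RNA associates with tagged ribosomes in the lysate, although that should bring down other non-neuronal transcripts too. Low neuronal expression might contribute for an individual gene, but is a poor explanation for all three. Look in your existing data for Pou4f3, Gfi1 and Slc26a5, since enrichment of those would support a hair cell source.

The quickest direct test is to stain an injected cochlea for HA and myosin VIIa, alongside an uninjected one, checking all turns. Use whole mounts, or roughly 220 µm sections cut perpendicular to the modiolus to see rows of hair cells with their neurons, since thin mid-modiolar sections catch only a few per turn. HA-positive hair cells settle it. Staining for Cre or a vector fluorophore could miss the low or transient expression responsible. If hair cells are HA-negative, use RNAscope to see whether the transcripts are in neurons, and test for carryover by mixing in untagged rat cochlea and looking for rat transcripts in the pulldown.

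For the next preparation, I'd remove the organ of Corti and use only the modiolus, which also rescues any mice already injected. Dissect quickly in ice-cold buffer with 100 µg/ml cycloheximide, snap-freeze, and start with four to six cochleae per replicate. Keep an input sample and check Tubb3, Otof and Myo7a by qPCR before sequencing.

For new injections, try tenfold and hundredfold dilutions and choose by HA staining, accepting some loss of neuronal yield. If no dose separates the populations, use a driver such as Bhlhe22-Cre after checking its HA pattern. Treat the current data as mixed, because deleting known hair cell markers won't correct the genes both cell types express.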